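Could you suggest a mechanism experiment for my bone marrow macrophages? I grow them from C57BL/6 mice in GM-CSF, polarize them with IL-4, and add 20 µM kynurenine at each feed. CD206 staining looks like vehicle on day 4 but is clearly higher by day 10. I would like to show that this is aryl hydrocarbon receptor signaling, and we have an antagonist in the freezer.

That delay points toward quinolinate, which macrophages make from kynurenine. An antagonist cannot tell you which molecule is acting, so test conversion first.

Run vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. Stain on days 6 and 10, and confirm by mass spectrometry that quinolinate production falls. If inhibition disables kynurenine while quinolinate still works, the product is your mediator. Its proposed route, through NMDA receptors, Foxo1 loss and PPARγ, then needs testing. If kynurenine survives a verified block, thaw your antagonist.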